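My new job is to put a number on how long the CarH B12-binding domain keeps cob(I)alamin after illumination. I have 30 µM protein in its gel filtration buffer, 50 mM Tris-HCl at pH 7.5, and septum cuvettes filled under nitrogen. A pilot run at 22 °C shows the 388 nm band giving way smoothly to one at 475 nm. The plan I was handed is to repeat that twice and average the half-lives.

I should measure this in phosphate, with Tris alongside for comparison. CarH loses Co(I) to Co(II) faster in Tris, so averaging repeats would only give me a precise underestimate of what it can sustain. I will fully exchange half the stock into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, keeping pH, ionic strength, temperature, degassing and illumination equal between cuvettes. Exponential fits at 388 nm will give each half-life as ln(2)/k. Only then can I discuss the protein or residual oxygen, quoting each number with its buffer and treating even the phosphate value as a lower bound.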